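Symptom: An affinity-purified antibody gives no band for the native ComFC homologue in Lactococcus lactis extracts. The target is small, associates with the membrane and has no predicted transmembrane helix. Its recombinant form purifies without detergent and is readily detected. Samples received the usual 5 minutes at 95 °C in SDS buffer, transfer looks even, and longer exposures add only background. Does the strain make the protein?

Possible cause: Heating can abolish a faint band, however soluble the purified protein is. How often this affects homologues is unknown, so test yours before replacing the antibody.

Action: Sonicate wild-type and deletion cells on ice with protease inhibitors. In reducing Laemmli buffer, prepare one portion of each at room temperature for 10–15 minutes and another at 95 °C for 5 minutes. Promptly load equal amounts side by side.

Interpretation: A band found only in unheated wild-type extract means the original blot was falsely negative. If neither treatment works, report "not detected."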